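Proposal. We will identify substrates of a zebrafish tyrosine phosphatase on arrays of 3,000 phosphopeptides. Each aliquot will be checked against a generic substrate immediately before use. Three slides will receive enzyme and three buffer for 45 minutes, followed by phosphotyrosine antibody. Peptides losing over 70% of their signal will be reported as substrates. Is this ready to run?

Review. The usual fear is that the enzyme has died in storage, but your aliquot check covers that. My concern is that the control leaves out the entire reagent, and so cannot reveal what that reagent does by sticking to things. Flow cytometrists meet this when mast cells bind antibodies nonspecifically: a tube without those antibodies misses the binding, and the cells get assigned to the wrong lineage.

Your phosphatase could likewise adhere to certain spots and exclude the antibody, reproducibly lengthening your substrate list.

The plan is not ready, because lost staining is insufficient evidence of dephosphorylation. Even an inactive mutant can outscore active enzyme, although why, and how often, is unknown. Please add a catalytic mutant at equal concentration, following up shared hits as possible trapped substrates. Probe for retained enzyme, and strip additional treated and buffer slides with 6 M then 3 M urea, 20 minutes each, before washing and staining. Restored signal would indicate masking. Call the hits candidates until soluble versions yield product by HPLC.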